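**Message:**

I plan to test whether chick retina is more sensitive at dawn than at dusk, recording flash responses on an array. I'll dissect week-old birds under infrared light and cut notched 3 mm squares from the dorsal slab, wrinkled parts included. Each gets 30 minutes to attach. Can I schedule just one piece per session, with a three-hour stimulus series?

**Reply:** Most people would worry about bleaching the photoreceptors, but your infrared dissection covers that.

I'd look at how soon measurement follows physical disturbance. Handled cells mount responses of their own, which then get recorded as the resting state. Simply moving bone precursor cells to a new dish raises a stress signal for hours, possibly as spreading stretches their membranes.

Your disturbance is the cutting, and it can provoke spreading depression, a wave of depolarisation that dampens responses across the piece. You could lose whole sessions, or mistake a suppressed preparation for a time-of-day effect. The cultured cells can be left overnight, but your tissue lasts only hours, so you need prevention.

In chick retina, corners tend to set off the wave, although nobody has put a figure on the risk in this protocol. Sketch the orientation and omit the notch. Cut a rounded piece, 2–3 mm across, from tissue that never folded, however much area that sacrifices. Adopt your schedule once pilot pieces respond steadily for three hours.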